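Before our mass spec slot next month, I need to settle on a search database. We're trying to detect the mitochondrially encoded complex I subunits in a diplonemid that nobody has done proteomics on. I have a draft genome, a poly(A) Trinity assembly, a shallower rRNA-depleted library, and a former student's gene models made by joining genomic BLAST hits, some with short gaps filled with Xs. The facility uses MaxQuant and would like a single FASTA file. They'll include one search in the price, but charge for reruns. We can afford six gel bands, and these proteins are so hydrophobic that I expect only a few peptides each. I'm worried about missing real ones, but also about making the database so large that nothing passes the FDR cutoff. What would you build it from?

I'd use curated translations of the mature mitochondrial transcripts, plus a nonredundant nuclear proteome. Trans-splicing and editing mean that joined genomic hits can miss real peptides, and X-filled gaps won't give useful matches.

1. Assemble the rRNA-depleted reads too, since poly(A) selection can under-represent mitochondrial transcripts. Search both assemblies with related diplonemid proteins and the student's models. Include the unassigned y genes, whose products have been identified as divergent complex I subunits.
2. Map reads back to check junctions, U tracts and substitution editing, then translate with code 4, so that UGA reads as tryptophan.
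3. Add read-supported editing variants and plausible unidentified mitochondrial ORFs. A few hundred extra entries barely affect the FDR, whereas a six-frame genome translation would cost sensitivity.
4. Predict nuclear proteins from Trinity with the standard code and collapse redundant isoforms. They will dominate your bands, and omitting them invites false matches. Merge everything under unique headers.
5. Request 1% FDR, MaxQuant's contaminants, fixed carbamidomethylation if you use iodoacetamide, and variable methionine oxidation and protein N-terminal acetylation and formylation. Allow single-peptide identifications, but inspect those spectra.

Before submitting, digest your targets in silico. If trypsin yields few peptides of 7 to 30 residues, ask for chymotrypsin on part of each band, as a separate parameter group within the one search.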